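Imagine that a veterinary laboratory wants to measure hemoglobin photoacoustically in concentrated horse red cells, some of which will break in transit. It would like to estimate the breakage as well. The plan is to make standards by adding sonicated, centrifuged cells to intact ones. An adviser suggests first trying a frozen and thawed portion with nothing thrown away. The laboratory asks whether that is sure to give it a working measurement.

Yes, with the right controls it will tell them whether their hemoglobin calibration survives that lysis. Whether they also get a lysis meter is still open.

Consider what happens if they skip it. In human red cells at 50% hematocrit, replacing up to 30% of the suspension with spun lysate lowers apparent total hemoglobin roughly one for one. You measure at 700 and 905 nm, correct for fluence and gain, and solve for the two hemoglobin species. Call their sum T, and the unlysed value for the same suspension T0. Then 1 − T/T0 roughly gives the lysate fraction.

That is known for human cells in vitro, so horse cells need their own test. And why does the signal fall? Perhaps less scattering shortens the light paths. Perhaps hemoglobin leaves with the pellet. Nobody removes a pellet in a delivery van, so spun standards could make badly damaged blood look only mildly damaged.

Here is what they should do. Freeze-thaw part of a horse suspension, and look under the microscope to confirm lysis. Keep every bit of it. Mix thirty parts with seventy parts of intact suspension. Now comes the step that matters most: use an assay that lyses all cells to show that this mixture and the unlysed control hold equal hemoglobin. Also mix thirty parts saline with seventy parts suspension. That tube must read clearly lower, or you cannot trust a steady signal from the lysate. Compare amplitudes in three preparations, with the same oxygenation, temperature, stirring and geometry.

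Suppose the lysate lowers the signal too. You haven't proved scattering, but you must stop calling the reading total hemoglobin. Try calibrating lysis with unspun standards, and validate the curve against free hemoglobin in transported samples.

Suppose only saline lowers it. Then keep the hemoglobin calibration up to 30% lysis, and measure breakage from free hemoglobin in the supernatant.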